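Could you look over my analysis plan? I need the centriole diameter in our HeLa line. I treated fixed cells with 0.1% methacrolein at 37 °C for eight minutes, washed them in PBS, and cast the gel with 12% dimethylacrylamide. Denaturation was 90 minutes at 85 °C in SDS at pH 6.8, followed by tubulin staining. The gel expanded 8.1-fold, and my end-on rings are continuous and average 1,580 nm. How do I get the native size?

Most people would divide the ring diameter by the gel factor, and that is the right calculation for your sample. It gives 1,580/8.1, or about 195 nm.

That division becomes misleading when cells sit in methacrolein well beyond 7–10 minutes. Dense structures then expand less than the gel, and after hours a centriole may reach only fivefold in an eightfold gel. You anchored for eight minutes and washed before casting, so that cause is absent. You have no reason to apply a correction or repeat the preparation.

Finish the analysis in the ordinary way.

1. Use about 20 end-on centrioles, measured at a consistent position along their length.
2. Divide each diameter by the factor measured for its own gel.
3. Report the mean and spread, together with the marker and your definition of diameter.
4. Compare the mean with an independent native value for the same marker, as you would in any expansion experiment.

Include the anchoring time, concentration, and temperature in your methods so that others can reproduce the preparation.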